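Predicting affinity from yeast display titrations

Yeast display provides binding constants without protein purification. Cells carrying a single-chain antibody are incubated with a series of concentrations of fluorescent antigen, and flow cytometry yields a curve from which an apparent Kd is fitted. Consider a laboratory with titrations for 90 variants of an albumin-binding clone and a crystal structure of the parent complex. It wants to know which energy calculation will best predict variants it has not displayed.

Build every variant with at least two programs, including Rosetta, before judging any calculation. An energy function sees only coordinates, so its agreement with cytometry also reflects the program that placed the atoms. With one builder, poor structures and a poor function look alike. Minimization, side-chain repair and averaging do not reliably separate them, because a builder may repeat its mistakes in every model.

Use one template and one minimization protocol to produce about twenty models per builder for each clone, including the parent. Apply several fast functions with their normal preparation, average by clone, and correlate with RT ln Kd. Enlarge the ensembles until the correlation plateaus. Select builder and function together, resampling clones to assess uncertainty and verifying the choice on withheld clones.

An unsuitable builder can hide about half of a function's attainable correlation. How often this happens is poorly established, which is why each system needs the comparison. The resulting predictions assume an unchanged binding orientation and are best used to choose a large, varied panel for titration.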